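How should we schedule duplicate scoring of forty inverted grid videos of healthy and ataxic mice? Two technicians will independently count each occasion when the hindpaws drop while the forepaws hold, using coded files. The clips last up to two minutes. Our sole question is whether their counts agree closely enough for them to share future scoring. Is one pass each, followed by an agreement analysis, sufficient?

Knowledge of genotype could sway both scorers alike, but the coded files deal with that.

Your event does resemble a failure while possibly reflecting skill. Healthy mice release their hindlimbs much more than ataxic mice, which cling and pause, probably because only an able animal can spare the support. That reverses a ranking of motor function when releases are treated as errors.

However, it can only mislead someone who translates the count into better or worse, and you are comparing two counts of the same clip. The controls may well release more, but the technicians' agreement is identical whichever meaning a release has.

Go ahead with one pass each, in shuffled order and in manageable sessions. Decide beforehand what disagreement is acceptable, then calculate an absolute-agreement intraclass correlation and plot the paired differences.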